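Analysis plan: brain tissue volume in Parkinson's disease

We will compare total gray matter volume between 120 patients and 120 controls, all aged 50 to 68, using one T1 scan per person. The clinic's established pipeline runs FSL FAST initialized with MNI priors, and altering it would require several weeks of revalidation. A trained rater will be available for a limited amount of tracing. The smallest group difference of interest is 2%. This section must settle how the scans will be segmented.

In healthy adults, MNI initialization makes FAST agree less well with manual labels than no priors, and averaging its output into cohort priors preserves some of the error. We expect a similar penalty in patients, but will confirm that it matters before paying for revalidation.

We will segment about ten scans, covering both groups and the full age range, in three ways: with the clinic's settings, without priors, and with published age-matched priors averaged from prior-free segmentations. The last will use `-A` for the priors, `-a` for the transform and `-P` to keep them active.

Our provisional choice is to retain the pipeline, provided that volume differences among these runs are negligible beside 2%. A shift approaching that size, especially one unequal between patients and controls, would change our minds.

In that event, the rater will label those scans. For each tissue we will calculate signed volume difference and Dice overlap, 2|A∩B|/(|A|+|B|), with A the automatic mask and B the manual one. We will then process both groups with the option that best reproduces the rater's gray matter.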